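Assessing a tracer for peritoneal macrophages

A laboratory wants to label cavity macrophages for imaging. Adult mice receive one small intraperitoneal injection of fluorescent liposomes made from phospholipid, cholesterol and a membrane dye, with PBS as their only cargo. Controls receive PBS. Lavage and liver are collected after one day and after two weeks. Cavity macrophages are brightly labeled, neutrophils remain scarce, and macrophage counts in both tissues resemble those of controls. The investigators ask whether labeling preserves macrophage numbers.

Such measurements arise because macrophages readily engulf liposomes. Some particles are taken up in the cavity, while others pass through lymph into blood and are captured by Kupffer cells. The consequences depend on what the particles carry.

When the cargo is clodronate, uptake kills the cell. As little as 0.0625 mg given intraperitoneally removes most Kupffer cells within a day, and monocyte-derived cells later restore the count. Interpreting that experiment requires early sampling and measurement of the TIM4-positive fraction, because a normal late total can hide replacement.

Here the liposomes enclose only buffer. There is no depleting agent to create vacancies, and the normal counts on the first day agree with this. A conventional comparison is therefore appropriate.

1. Confirm that lavage volumes and liver digestion conditions were the same in both groups, since differences in recovery distort counts.
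2. Gate live, single, CD45-positive cells. Use a sample containing only the tracer to correct for its spillover into antibody channels.
3. Identify resident cavity macrophages as F4/80-high and CD11b-high, and Kupffer cells as F4/80-high and CD11b-intermediate.
4. Multiply each population's fraction of live cells by the sample's total live cell count. Express the result per cavity or per gram of liver.
5. Compare tracer and control groups at each time, treating each mouse as one replicate. Give confidence intervals to show how large a loss the data exclude.
6. Report neutrophil numbers and the labeled fraction of each macrophage population, setting the fluorescence threshold with the PBS controls. Any liver signal records uptake of the tracer.

Provided the intervals exclude a meaningful decline, the investigators can conclude that labeling preserves macrophage numbers and proceed to imaging. This question requires neither fate mapping nor a rescue transfer.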